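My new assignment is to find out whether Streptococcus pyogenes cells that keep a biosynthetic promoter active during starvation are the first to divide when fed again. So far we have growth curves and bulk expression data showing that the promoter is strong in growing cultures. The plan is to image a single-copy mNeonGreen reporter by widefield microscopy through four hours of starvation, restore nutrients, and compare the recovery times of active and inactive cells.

The recovery comparison is only as good as my labels. Untagged protein would make silent cells look active. The familiar ASV degradation tag would leave nearly everything looking inactive, because it makes this reporter almost invisible in S. pyogenes.

I will therefore append the species' full ssrA tag with an LDD ending. People often treat that as non-degradable, but here I can expect visible cells and a half-life near three hours. That expectation has a narrow basis, so I will first check growing cells against a promoterless strain, with an untagged strain for comparison, all using the same integration site.

Next I will block translation with 100 µg/mL spectinomycin, after confirming susceptibility, and run a water control. Background-subtracted signals give k = −ln(F(t)/F(0))/t. I need this during both growth and starvation, since the rates may differ.

A silent cell could retain around 40% of its signal after four hours, so merely glowing cannot count as activity. I will look for untreated cells that fade less than the blocked population, and only then compare recovery times.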